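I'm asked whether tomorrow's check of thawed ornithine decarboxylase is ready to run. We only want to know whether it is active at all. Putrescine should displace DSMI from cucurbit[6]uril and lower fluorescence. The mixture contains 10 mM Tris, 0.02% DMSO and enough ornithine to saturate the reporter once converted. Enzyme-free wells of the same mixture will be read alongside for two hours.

Bleaching could imitate activity, but the enzyme-free wells would bleach too, so that's covered.

There is also a solvent far outnumbering the reporter, which lets weak binding count. DMSO competes with DSMI for the host, halving the signal near 0.056% and nearly erasing it at 0.5%. We're above the negligible level of 0.005%, so I expect to lose about a quarter.

To mislead me, though, it would have to hide the fall or create one. Three quarters of the range is ample for a yes or no, and a fixed dimming of every well can't produce an enzyme-dependent decline.

It's ready. I'll run it as written and call the enzyme active if its wells fall clearly below the blanks.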